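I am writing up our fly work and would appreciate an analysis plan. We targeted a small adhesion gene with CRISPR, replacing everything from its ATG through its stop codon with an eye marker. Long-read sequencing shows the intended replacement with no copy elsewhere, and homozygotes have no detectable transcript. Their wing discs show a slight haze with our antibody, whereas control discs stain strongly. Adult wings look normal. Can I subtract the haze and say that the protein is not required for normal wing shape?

Yes, provided that wing measurements bear out your impression. The key fact is that the entire coding region is verifiably gone. I would hesitate if you had merely disabled the ATG or introduced a frameshift beside it. Those alleles can retain an mRNA that makes a little shortened protein, which can explain both weak staining and a normal phenotype. Your flies have no downstream coding sequence from which to make one, so proceed with the standard analysis.

First, stain control and homozygous discs in a single session and image matching regions without saturation. Take the mean of the homozygous discs as background and subtract it from your measurements. Display both genotypes with identical contrast.

Next, measure wing area, proportions and vein pattern in flies matched for sex, genetic background and rearing conditions. Use independent crosses, and give confidence intervals for the differences.

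Finally, describe the allele as a null and include the sequencing and transcript evidence. If the wings match, state that zygotic expression is dispensable for wing shape under your conditions.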